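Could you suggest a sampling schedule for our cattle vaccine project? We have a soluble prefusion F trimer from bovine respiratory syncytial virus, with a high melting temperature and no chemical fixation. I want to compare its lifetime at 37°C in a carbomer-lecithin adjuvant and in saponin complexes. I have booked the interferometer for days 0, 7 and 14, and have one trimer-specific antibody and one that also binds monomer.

Move your bookings to 0, 2, 6, 12, 24, 48 and 72 hours, keeping day seven. Carbomer-lecithin can erase detectable binding to thermostable, unfixed HIV Env within three days, while saponin leaves roughly half after a week. Whether F follows suit is uncertain, but your schedule could miss its entire decline.

Do not count on the monomer-binding antibody as a reference, since Env loses apex and receptor-site binding together. Express each linear-range signal as a percentage of its own untreated starting value, and confirm any disappearance on native gels.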